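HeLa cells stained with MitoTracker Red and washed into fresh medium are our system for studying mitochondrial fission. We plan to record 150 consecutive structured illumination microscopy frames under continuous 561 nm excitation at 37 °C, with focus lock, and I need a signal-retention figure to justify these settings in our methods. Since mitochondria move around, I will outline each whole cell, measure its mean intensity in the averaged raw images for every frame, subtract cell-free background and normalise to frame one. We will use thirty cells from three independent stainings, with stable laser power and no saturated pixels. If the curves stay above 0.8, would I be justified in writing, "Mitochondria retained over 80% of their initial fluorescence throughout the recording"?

The measurement is well protected against instrumental artefacts. Focus lock limits drift, stable power and unsaturated pixels keep frames comparable, and averaged raw images avoid reconstruction scaling. Thirty cells across three stainings are reasonable for a descriptive figure.

The whole-cell outline accommodates mitochondrial movement, but it also counts fluorescence from anywhere else in the cell. Since the proposed sentence concerns mitochondria, it holds only if the dye stays in them.

That is uncertain here. MitoTracker Red is a photosensitiser as well as a label, and continuous 561 nm excitation can damage and depolarise mitochondria. Its accumulation depends on membrane potential, and although the chloromethyl forms react with thiols, complete anchoring in live cells cannot be assumed. Washing removes external dye without preventing later release of the unbound fraction into the cytosol.

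Released dye would remain inside the outline until it left the cell, and subtracting cell-free background would not remove it. For illustration, mitochondria could lose 40% of their signal, ten percentage points to bleaching and thirty to the cytosol, while the whole-cell curve stayed near 0.9. This may not happen, but the planned measurement cannot exclude it. It also matters for justifying the settings, because depolarisation can itself provoke fragmentation.

A whole-cell curve above 0.8 would therefore not justify the sentence. I recommend using the same recordings to segment mitochondria afresh in each frame, which also accommodates movement, and measuring their intensity above nearby cytosol in the averaged raw images. Check that the masks keep dimming mitochondria, since losing them would inflate retention. Use the sentence only if that mitochondrial curve, normalised to frame one, stays above 0.8.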